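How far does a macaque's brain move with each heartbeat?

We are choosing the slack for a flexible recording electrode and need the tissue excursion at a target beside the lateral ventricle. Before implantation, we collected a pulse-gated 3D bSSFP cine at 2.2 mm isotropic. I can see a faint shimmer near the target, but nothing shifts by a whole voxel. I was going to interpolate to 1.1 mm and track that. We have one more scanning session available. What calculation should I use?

Use phase-based optical flow, but spend that session acquiring finer images. Above roughly 1.8 mm, this method can overstate displacement even when matrix and physical smoothing are held constant. Interpolation cannot separate tissue and fluid already mixed during acquisition.

Nor is the 2.2 mm result a safe lower bound. The calculation divides temporal phase change by spatial phase gradient, a ratio that blur need not shrink, and your shimmer may partly be fluid brightness changing within mixed voxels. This explanation has not been tested, and the limit is a qualitative guide from human brains.

1. Acquire two cines at 1.2 mm and, if time allows, two at 2.2 mm. An excess at 2.2 mm beyond the repeat differences suggests bias. Note the heart rate and look for flicker across the whole image.
2. Add DENSE, or phase-contrast velocities to integrate over time, as an independent amplitude check.
3. Bring the cines to a shared matrix by padding the image borders. Padding k-space would change the spacing.
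4. Pass each frame through a six-orientation complex steerable pyramid to get R, with amplitude A and phase φ.
5. Tile the heartbeat five times and keep harmonics one through four of the phase change Δφ.
6. Obtain ∇φ = Im(conj(R)∇R)/A², removing the carrier for numerical differentiation and reinstating its term analytically.
7. Solve for the u minimizing Σ W·A²(∇φ·u − Δφ)² over all orientations, the finest two levels and a Gaussian neighbourhood W. Try σ = 6 mm initially, although human settings may not suit a macaque.
8. Amplify levels and bands individually, retaining the coherent ones. Widen σ until the field settles, then lock the settings.
9. Discard regions exceeding 1.5 voxels of motion, and multiply u by the voxel spacing.

The result is apparent displacement even at fine resolution, so compare it with your independent measurement before choosing the slack.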